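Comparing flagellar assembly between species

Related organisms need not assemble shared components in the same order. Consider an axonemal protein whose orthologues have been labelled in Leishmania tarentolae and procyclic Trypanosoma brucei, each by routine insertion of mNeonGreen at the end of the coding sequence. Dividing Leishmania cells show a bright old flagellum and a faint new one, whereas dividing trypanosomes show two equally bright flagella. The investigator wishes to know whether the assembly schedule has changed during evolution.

A difference between two fusions does not yet establish a difference between two species. The equal signal in T. brucei deserves attention first. In this organism, an endogenous C-terminal tag can make a late component appear in both flagella alike, with its axonemal localisation looking entirely normal. Routine insertion exchanges the 3′ untranslated region (UTR), through which much expression is regulated, and adds a domain that may hinder interactions. Using the same design in both species does not cancel the problem, since they may respond differently.

1. Write down the UTRs present in each modified gene.
2. Create an N-terminal mNeonGreen fusion that retains the native 3′ UTR, starting with T. brucei and then doing the same in Leishmania. Note that this usually exchanges the 5′ UTR instead.
3. Collect images of cells bearing two flagella. The new one is posterior in procyclic trypanosomes and is normally the shorter one in Leishmania.
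4. For each flagellum, subtract background and divide total fluorescence by length. Express the new value as a fraction of the old, setting aside cells too dim to measure.
5. Plot that fraction against new flagellum length for all four lines.
6. Compare termini within each species before comparing species. If the N-terminal trypanosome fusion favours the old flagellum, both orthologues may be added late. If both trypanosome fusions give values near one and both Leishmania fusions give low values, a biological difference is supported.
7. Settle conflicts in wild-type cells, using an antibody or electron microscopy if the protein forms a recognisable structure. A C-terminal fusion that keeps the native 3′ UTR can then help distinguish altered regulation from physical interference.

Support for this tagging effect comes from qualitative observations of a single complex, and its mechanism and frequency remain unknown. The species may really differ, and these controls show whether that claim is justified.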